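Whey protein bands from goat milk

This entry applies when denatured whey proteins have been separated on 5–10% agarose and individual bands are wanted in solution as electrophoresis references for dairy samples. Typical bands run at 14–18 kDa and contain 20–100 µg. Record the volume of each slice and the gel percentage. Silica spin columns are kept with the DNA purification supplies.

1. Cover each gel volume with 10 volumes of 7.5 M NaI and 4 of 3.75 M NaCl, because protein binds well at the resulting 5 M and 1 M. Keep agarose near 0.6%, as yields decline above 0.8%.
2. **Add fresh β-mercaptoethanol to about 1% before warming.** This step matters most. Under the usual DNA procedure, protein binds but elutes poorly, possibly through oxidative crosslinking. Reductant supplied only at elution comes too late.
3. Lower the pH to just under 5, which modestly improves capture of these small proteins.
4. Heat just long enough to dissolve the slice, then load the column in portions.
5. Wash with absolute ethanol, because aqueous washes remove protein.
6. Collect in 0.1% SDS, 20 mM Tris, pH 8, because Tris alone releases little.
7. Validate each new protein or column brand by comparing known loads with and without reductant on SDS-PAGE. Evidence for the size of the gain is limited, and brands differ.

Do not use this procedure when disulfides or native activity must survive.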